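A hasty reader of a membrane tension image would take the high-reading border of a cell's underside as proof that the edge is pushing outward. But withdrawing edges have that border too. It probably arises because the focal plane includes nearby membrane lifting off the glass, where the probe reads higher anyway.

A biochemist can slip similarly on finding the chaperone Hsp70 in salt-washed, stalled ribosomes. It seems obviously bound to the unfinished protein, yet it can be attached to a component of the ribosome, probably laid bare by the wash. The mechanisms differ, but both observers attribute a real signal to the thing next to its source.

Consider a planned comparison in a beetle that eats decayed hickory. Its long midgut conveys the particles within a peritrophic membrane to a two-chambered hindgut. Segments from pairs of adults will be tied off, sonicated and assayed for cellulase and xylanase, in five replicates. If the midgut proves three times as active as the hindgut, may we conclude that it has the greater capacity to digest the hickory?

Again the method samples more than the claim refers to. The wood, like the unfinished protein, is the presumed partner, and the epithelium, like the ribosome or the lifted membrane, lies alongside. Sonication frees its enzymes to act on a substrate that they probably never reach in life.

The analogy cannot give the size of the error, but in one such beetle the tissue retains about four-fifths of midgut activity, while hindgut activity is mainly luminal. That split is not universal, yet it could overturn a threefold lead. We could conclude only that the whole midgut contains more activity.

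To locate the capacity for digesting wood, assay each region's contents separately from its wall. Slit the segment and any peritrophic membrane in roughly 100 µL of cold buffer at luminal pH, and rinse gently before disrupting anything. Assay both the supernatant and a detergent extract of the particles. Check that lumen plus wall approximates intact segments from other animals, then compare midgut contents with the contents of both hindgut chambers combined, per gram of beetle.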